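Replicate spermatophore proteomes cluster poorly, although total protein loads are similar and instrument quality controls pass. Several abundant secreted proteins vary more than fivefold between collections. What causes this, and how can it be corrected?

The likeliest cause is variation in time between mating and freezing, because secreted proteins are rapidly cleaved, released or diluted by female secretions. Equal loading and instrument controls cannot reveal such changes in composition.

In order of likelihood, check these:

1. Collection timing varied. Look for more semi-tryptic peptides in the outliers. Observe matings, exclude interrupted pairs and freeze females within ten minutes of separation. Keep dissected spermatophores cold with protease inhibitors, since the male's own proteases may continue cleavage outside the female.

2. Dissection or extraction recovered different proportions of wall, fluid and sperm. Proteins from one compartment will then shift together. Avoid punctures and homogenize whole spermatophores thoroughly in 2 to 5% SDS.

3. The males differed. Use virgins of the same age and diet, and pool about five per replicate.

4. Female tissue carried over. Check for muscle and hemolymph proteins, and remove the bursa completely before rinsing.

Start by coloring a PCA by collection date, preparation batch and male age. Then process aliquots of one pooled homogenate independently. Disagreement implicates preparation, while agreement points to collection or biology.

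For existing data, use median normalization, since a few dominant proteins distort total-signal scaling, and include collection as a model term. If collection is confounded with treatment, no correction can separate them, and you will need new samples with every treatment represented in each batch.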